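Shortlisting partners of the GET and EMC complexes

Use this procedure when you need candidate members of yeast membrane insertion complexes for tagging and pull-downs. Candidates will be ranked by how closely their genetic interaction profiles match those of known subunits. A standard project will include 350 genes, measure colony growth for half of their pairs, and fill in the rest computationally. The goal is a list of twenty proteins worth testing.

1. Settle the crossing layout first, because half the values behind your ranking will be predictions. Random scattering serves well with about 40% or less missing. At half or more, crossing a random reference panel against all genes can predict better.
2. Reserve a random panel of about 30% of the genes, a little over 100. Its crosses cover about half the pairs.
3. Select a well-filled map of similar genes for a dry run. The panel's edge comes from masking existing yeast secretory data, is not uniform across labs, and remains unconfirmed for new screens.
4. Blank all pairs with neither gene in a random 30% panel. Blank equally many random pairs in a second copy, so both designs have the same budget.
5. Fill both copies with your intended method and correlate the estimates with the blanked scores. Use 30 independent draws to see past chance.
6. Run the panel if it is dependably better, scatter if it is worse, and otherwise take the cheaper layout. Then impute, rank genes against known subunits, and send the top twenty for pull-downs.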